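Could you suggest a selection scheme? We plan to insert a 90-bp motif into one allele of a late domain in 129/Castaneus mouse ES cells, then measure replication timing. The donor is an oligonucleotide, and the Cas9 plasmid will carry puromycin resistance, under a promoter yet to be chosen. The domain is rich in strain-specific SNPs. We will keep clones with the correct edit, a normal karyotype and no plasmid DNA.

Telling the alleles apart is the usual difficulty, but your SNPs take care of that. Pairing a marker with a timing assay does make me pause, because anything left working inside a measured region can contribute to the result. With a short integrated marker, mouse PGK can make a late domain replicate earlier, probably through transcriptional elongation. Human PGK does not at the same site, and is the default for resident markers with short transcripts.

That effect, though, needs a promoter in the chromosome. Your donor delivers only the motif, and your clones will have no plasmid DNA, so no marker will be there to transcribe.

Use whichever ES-active promoter your plasmid already has, including mouse PGK or CAG. Add puromycin about a day after transfection, select for roughly two days, then pick, genotype and profile the clones as usual.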